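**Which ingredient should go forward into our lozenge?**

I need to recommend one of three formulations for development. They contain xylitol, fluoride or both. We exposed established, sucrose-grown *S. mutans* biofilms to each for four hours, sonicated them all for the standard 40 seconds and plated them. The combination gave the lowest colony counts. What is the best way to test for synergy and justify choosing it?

**Best answer**

Hold off on the synergy model, because your ranking may partly reflect how well each biofilm broke up. Xylitol can toughen these biofilms within your exposure time, probably through a stress-induced lectin that anchors cells to glucan. Fluoride triggers dextran-dependent clumping, so it deserves suspicion too. A surviving clump plates as one colony, and extra clumping in the combination could pass for synergy.

Run all three formulations and the control through 4, 8, 12 and 16 ten-second bursts, with cooling. In at least three transmitted-light fields each, measure the share of cell area in objects bigger than pairs. Let the hardest group to disperse set the duration, taking the shortest that works, and use it throughout. Check that the share is equally small everywhere and that control counts haven't suffered.

Now replate. For independent action, the combination's expected surviving fraction is the product of the two individual surviving fractions, so test whether yours falls below that. The existing counts alone cannot tell you how large the clumping error was.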